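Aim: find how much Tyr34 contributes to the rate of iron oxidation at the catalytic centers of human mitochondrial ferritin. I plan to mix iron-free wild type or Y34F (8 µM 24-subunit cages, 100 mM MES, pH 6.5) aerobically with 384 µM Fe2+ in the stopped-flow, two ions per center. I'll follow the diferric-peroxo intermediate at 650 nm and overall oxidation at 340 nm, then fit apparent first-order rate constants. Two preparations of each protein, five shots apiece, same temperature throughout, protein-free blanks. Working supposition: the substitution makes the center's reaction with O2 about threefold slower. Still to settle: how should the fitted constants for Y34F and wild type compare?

The iron loading is as intended, since 8 µM cages provide 192 µM centers for 384 µM Fe2+. The clock, however, starts with empty protein. Iron must enter through the shell's channels, reach the centers and fill both sites before O2 can react. Absorbance at 650 and 340 nm reports the end of this whole sequence.

A threefold change in the oxygen step appears in full only if iron delivery is much faster than that step. As a rough illustration, the times for successive steps add. If delivery and oxidation take equally long in wild type, tripling the oxidation time slows the overall reaction twofold. If delivery takes ten times longer, the slowdown is only about 1.2-fold. Delivery involves partial dehydration and transfer between several binding sites, whereas an assembled diferrous center can react with O2 within milliseconds to tens of milliseconds. Delivery is therefore likely to take much of the measured time, and a good exponential fit would not expose this.

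Oxygen supply is a lesser concern. If the stated concentrations apply after mixing, the centers need 192 µM O2 out of roughly 250 µM, so depletion will distort the later part of the traces. Fitting early data or supplying more O2 limits this. The 650 nm signal also needs a fit for both formation and decay.

The fitted constants will most likely differ by well under threefold and may be nearly equal, which would wrongly suggest that Tyr34 contributes little. The exact ratio depends on the unmeasured delivery rate. To isolate the oxygen reaction, each protein should be preloaded anaerobically with two Fe2+ per center and then mixed with oxygenated buffer, with O2 in excess at several concentrations. Faster oxidation after preloading would confirm that delivery limited the original experiment, and the threefold difference should then appear in the O2 dependence of peroxo formation.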